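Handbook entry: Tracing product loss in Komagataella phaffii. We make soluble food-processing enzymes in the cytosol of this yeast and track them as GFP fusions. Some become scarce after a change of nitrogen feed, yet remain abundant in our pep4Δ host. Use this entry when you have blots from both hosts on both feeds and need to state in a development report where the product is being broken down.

1. Find out where the recovered product sits. Stain both hosts on both feeds with CMAC and quantify GFP inside and outside the vacuole. A direct substrate should build up inside when Pep4 is missing. Yield alone cannot show this, because even full recovery might come from altered amino acid pools and nutrient signaling.

2. Check for delivery in the host that has Pep4. GFP resists vacuolar proteases, so look for luminal signal and a band near 27 kDa. Calculate free GFP / (free GFP + intact fusion), which should rise on the troublesome feed and drop in pep4Δ. Include a tagged, endocytosed transporter to show that the assay works.

3. Run extracts with and without phosphatase. Less phosphorylation in pep4Δ suggests that the trigger for destruction has changed. This indirect mechanism is untested and its frequency is unknown, so assess each product separately.

4. Match the report to the evidence. Name the vacuole when product accumulates there and GFP release requires Pep4. If recovered product is cytosolic, record a possibly indirect dependence on Pep4 and leave the location open.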